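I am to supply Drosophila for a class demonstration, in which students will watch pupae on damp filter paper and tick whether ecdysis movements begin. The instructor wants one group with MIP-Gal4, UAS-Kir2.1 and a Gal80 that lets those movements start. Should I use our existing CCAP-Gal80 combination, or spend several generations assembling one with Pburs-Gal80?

Either way I am trusting a repressor to turn something off, and repressors often leave a little activity behind. That becomes trouble when the readout is fine enough to register the remainder. CCAP-Gal80 does leave MIP-Gal4 partly active in the ecdysis-starting neurons of abdominal neuromeres 1–4, where Pburs-Gal80 suppresses it. If the students were timing the onset, stray Kir2.1 might make their times too long.

But they are only ticking a box. The spared neurons need merely to work, and animals with MIP-Gal4, Kir2.1 and CCAP-Gal80 do still switch into ecdysis. Cleaner suppression would earn the same tick. I will use the combination we have, and set up the cross so that pupae are ready on the day.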